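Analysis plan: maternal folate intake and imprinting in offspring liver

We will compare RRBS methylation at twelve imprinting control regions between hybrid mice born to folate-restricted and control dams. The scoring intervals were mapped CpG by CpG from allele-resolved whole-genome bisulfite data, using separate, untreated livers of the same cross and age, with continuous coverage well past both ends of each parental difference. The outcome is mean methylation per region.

Averaging only within listed intervals is standard, but it can miss most of the signal when approximate catalogue boundaries divide or shorten the true region. That situation calls for inspecting gaps and flanks. Our intervals already follow the full measured parental difference in this tissue and cross, so we will use them unchanged. For each CpG with at least 20 reads in every animal, we will calculate 100 × methylated reads / total reads. We will then average within regions and compare diets, treating the litter as the experimental unit.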